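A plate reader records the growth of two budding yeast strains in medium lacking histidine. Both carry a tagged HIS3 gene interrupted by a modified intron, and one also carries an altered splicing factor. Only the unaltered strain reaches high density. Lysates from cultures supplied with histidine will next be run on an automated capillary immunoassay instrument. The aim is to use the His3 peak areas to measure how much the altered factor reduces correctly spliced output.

The amount of enzyme needed for growth, G, can lie well below the amount an instrument needs for detection, D.

Let output be proportional to spliced fraction, giving Aw in wild type and Am in the mutant, where A is the output with complete splicing and w and m are the fractions spliced.

Growth separates the strains when Am < G ≤ Aw. A visible difference between peaks instead requires Aw to be well above D, with Am clearly smaller. The first condition does not imply the second. Whenever Am < G ≤ Aw < D, the growth curves separate perfectly and both traces are flat.

Strengthening the intron raises Aw above D, often lifting Am above G too. Both strains then grow, but their peaks differ. Strengthening it further can bring both fractions near one and erase the contrast.

Therefore, build graded introns and measure each in both strains on both instruments. Choose a weak one for growth and an intermediate one for peak areas, with an efficient one as the detection control. One construct suffices only if it meets both conditions.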